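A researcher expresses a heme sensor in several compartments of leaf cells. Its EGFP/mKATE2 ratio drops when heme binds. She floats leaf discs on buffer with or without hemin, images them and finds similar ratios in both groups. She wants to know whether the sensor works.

**Does this result show that the sensor is faulty?**

No. Without surfactant, hemin can leave even cytosolic readings unchanged, probably through poor uptake.

**What should she try instead?**

She should manipulate heme synthesis for 24 hours. Feeding 5-aminolevulinic acid (0.5–2 mM, in darkness) raises heme and lowers the ratio. Gabaculine (125–500 µM) does the reverse.

**Where should she expect responses?**

The cytosol, plastids and mitochondria should respond, while nuclei barely do. Findings vary between laboratories, so she should confirm both directions against her own mock controls.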